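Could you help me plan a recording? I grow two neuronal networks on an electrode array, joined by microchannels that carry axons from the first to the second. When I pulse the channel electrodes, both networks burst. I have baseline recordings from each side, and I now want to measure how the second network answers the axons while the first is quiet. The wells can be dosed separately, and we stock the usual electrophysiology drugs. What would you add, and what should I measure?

Add CPP and CNQX, starting at 50 µM each, to the first well. They block NMDA and AMPA/kainate receptors, so spikes traveling backward cannot ignite a burst, but the axons still conduct.

Avoid tetrodotoxin (TTX) here. It can erase most of the evoked response even against a counterflow, probably by reaching the axon segments you stimulate. Spontaneous firing in the second well can look normal throughout.

1. Record spontaneous activity and a baseline stimulus train.
2. Add the antagonists, keeping the second well's fluid about 2 mm higher.
3. Discard the first 20 minutes, then repeat the train.
4. Count spikes per electrode 10–300 ms after each pulse on both sides.
5. Run the same sequence with a sham medium exchange.

Responses should disappear in the first network and persist in the second. If both fade, check for antagonist leakage. Inspect the treated side too, since intrinsic and directly evoked spikes survive synaptic blockade. This advice rests on one device design, so confirm the pattern in yours.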